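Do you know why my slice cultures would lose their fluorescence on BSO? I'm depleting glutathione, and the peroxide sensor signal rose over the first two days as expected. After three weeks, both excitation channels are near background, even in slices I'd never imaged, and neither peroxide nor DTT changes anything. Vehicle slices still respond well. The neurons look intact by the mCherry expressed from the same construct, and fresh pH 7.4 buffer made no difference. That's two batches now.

Most likely, weeks of oxidative stress have left the sensor protein damaged or degraded, though I can't be sure of the mechanism. Ordinary oxidation shifts the two channels in opposite directions, so losing both means these ratios are unusable. Report the dark slices as unmeasurable, with counts per group, since darkness tells you nothing about their peroxide level. Expression may also have fallen, with long-lived mCherry masking the decline. Less likely, intracellular acidification is quenching the sensor, which fresh buffer wouldn't necessarily correct.

Give one slice 20 mM ammonium chloride for a few minutes. If fluorescence returns, acid quenching is involved, and a less pH-sensitive sensor such as HyPer7 may help. Otherwise, blot BSO and vehicle slices for GFP and mCherry. Plenty of full-length sensor means it is present but nonfluorescent, while loss or fragments suggest degradation or reduced synthesis. Check viability with a far-red dead-cell stain too, since mCherry can persist in sick neurons.

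For the next batch, image every two or three days and test sister slices weekly with peroxide and DTT to find how long the sensor remains usable. Compare BSO and vehicle only while both are visible and responsive. Try a three- to tenfold lower BSO dose alongside, confirming depletion with a glutathione assay.

If you need the full three weeks, use a readout that doesn't depend on the sensor. Stain fixed slices for 4-hydroxynonenal, which reflects lipid damage rather than peroxide concentration, or block thiols with N-ethylmaleimide and blot for peroxiredoxin dimers under nonreducing conditions, along with hyperoxidized peroxiredoxin. If you use a virus, you can also try delivering it seven to ten days before the endpoint, then repeating the peroxide and DTT test.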